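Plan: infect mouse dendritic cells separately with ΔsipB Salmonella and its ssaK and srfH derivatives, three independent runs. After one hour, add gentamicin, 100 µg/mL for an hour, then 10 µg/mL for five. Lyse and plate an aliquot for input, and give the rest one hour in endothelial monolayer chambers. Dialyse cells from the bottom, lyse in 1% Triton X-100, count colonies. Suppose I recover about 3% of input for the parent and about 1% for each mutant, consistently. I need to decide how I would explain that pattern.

Gentamicin kills extracellular bacteria, so colonies from the bottom chamber mainly represent Salmonella carried across inside dendritic cells. Each strain is divided by its own input, measured after the six hours of antibiotic treatment. Differences in uptake, survival or replication up to that point are therefore already in the denominator.

Could poorer survival of the mutants still mimic reduced migration? This is most plausible for ssaK, which lacks a working SPI-2 secretion system. However, only the chamber hour and recovery fall after the input sample. Each mutant would have to lose roughly two-thirds of its viable bacteria relative to the parent in that short interval, or the parent would have to triple. Intracellular growth and killing at this stage generally play out over several hours, so neither comes close to a likely explanation. The shared ΔsipB background also removes rapid SPI-1-dependent host cell killing from all three strains.

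I would explain the pattern as roughly threefold less efficient carriage across the endothelium when either gene is missing. SsaK is part of the SPI-2 apparatus, and SrfH is an effector delivered by it. The matching defects fit a model in which secreted SrfH promotes migration of infected dendritic cells and accounts for most of the SPI-2 contribution in this assay. The remaining 1% represents passage that does not need SrfH. I will report these values as the percentage of intracellular bacteria transported in one hour.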